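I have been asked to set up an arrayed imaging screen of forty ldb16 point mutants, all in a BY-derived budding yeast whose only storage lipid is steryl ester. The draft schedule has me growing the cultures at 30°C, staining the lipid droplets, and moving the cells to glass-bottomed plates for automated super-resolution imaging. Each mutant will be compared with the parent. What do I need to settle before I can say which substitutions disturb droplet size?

Cells storing only steryl esters can have few, small droplets at 30°C, and even losing seipin can change them only mildly. Automated imaging won't fix that, so I could pass damaged alleles as normal. At 37°C droplets are more numerous and seipin mutants show both tiny and supersized ones, although membrane lipids also change. I'll pilot 24-hour cultures at both temperatures, including sei1Δ, check viability, and compare whole size distributions. Unless that control is already clearly abnormal at 30°C, I'll screen at 37°C, accepting negatives only from plates where it stands out.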